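How often do I take a score's name on trust? I have been reading that the percentage of glowing cells, supposedly a measure of DNA delivery, also depends on which fluorescent protein is used. A dimmer one gives fewer positives, probably because faint cells are lost in their own natural fluorescence.

Likewise, an optical water index can give two answers for one wheat leaf, with the underside seeming wetter. Tissue structure or composition probably alters the same wavelengths. Each number has a second input, which gets mistaken for the first.

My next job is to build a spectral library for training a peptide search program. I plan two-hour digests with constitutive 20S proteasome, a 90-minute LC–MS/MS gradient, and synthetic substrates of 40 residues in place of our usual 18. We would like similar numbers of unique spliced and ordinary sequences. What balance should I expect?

I would be carrying a percentage across a change in size, and it too may have a second input. Spliced share corresponds to apparent delivery or wetness, and the proportion of products retaining a substrate end corresponds to brightness or leaf structure. The resemblance is only logical, since my products may really differ.

Counting pairings would promise more splicing from longer substrates, but the known trend is downward. Terminal products are about half spliced and internal ones about 13%, probably because fragments freed by one cut feed splicing preferentially. Extra length adds only interior, so my library should be mostly ordinary sequences.

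I'll forecast the share as 0.5w + 0.13(1 − w), where w is the terminal fraction of products. A w of 0.1–0.3 gives about 17–24%. The evidence for these levels is thin, so I'll run a pilot and count the two classes separately. Digested synthesis impurities could enter the library as false splices, unseen in enzyme-free controls. I'll therefore search undigested stocks for faulty precursors, drop products sharing their junctions, and confirm key entries with independently synthesized substrate.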